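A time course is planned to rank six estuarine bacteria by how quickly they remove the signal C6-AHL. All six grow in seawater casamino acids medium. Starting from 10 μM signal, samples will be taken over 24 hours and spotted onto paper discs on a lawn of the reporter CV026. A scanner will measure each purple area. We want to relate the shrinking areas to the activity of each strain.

Purple area reflects the signal supplied, minus losses to cells and to the liquid, as perceived by the reporter. The cells' contribution therefore appears in the difference D(t) = cell-free area(t) − sample area(t). Seawater casamino acids medium can drive the cell-free area to zero by itself. Every strain then seems to clear the signal, yet D is zero whatever its activity. It follows that incubation needs a liquid that preserves the response. Grow the strains as usual, pellet them, and replace all the medium with phosphate-buffered saline containing 10 μM C6-AHL. Compare each time point with an equally aged, clearly purple cell-free control.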